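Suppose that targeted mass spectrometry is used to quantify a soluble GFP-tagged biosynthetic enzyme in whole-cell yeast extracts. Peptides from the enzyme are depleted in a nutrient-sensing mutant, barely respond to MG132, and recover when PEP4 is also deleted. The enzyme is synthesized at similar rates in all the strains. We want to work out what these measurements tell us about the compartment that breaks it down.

Whole-cell abundance reflects the sum of all routes of loss. At steady state, P = s / (v + c + g), where s is the synthesis rate and v, c and g are rate constants for vacuolar degradation, degradation elsewhere and dilution by growth.

Reading rescue as vacuolar degradation assumes that deleting PEP4 lowers only v. However, c may depend on nutrient-controlled phosphorylation, which losing vacuolar proteolysis might change. That link is untested, but an equal fall in either term gives the same P. We therefore need observations that separate them.

1. If v falls, undigested cargo remains in the vacuole. Image the double mutant with CMAC and measure GFP inside and outside that compartment.

2. If v was large, protease-resistant GFP should remain in the mutant retaining Pep4. Look for luminal fluorescence, and blot for a 27 kDa band that diminishes without Pep4.

3. If c falls through signaling, modification may change. Compare gel mobility across strains, with and without phosphatase.

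The first two together support vacuolar degradation. Cytoplasmic recovery establishes only dependence on Pep4.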